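Even a saturating dose of ADP can seem to do nothing in cells crowded with its receptor, P2Y1. The assay measures recruitment of the protein arrestin, and so many receptors are spontaneously active that recruitment is already high. With fewer receptors, the response appears.

Brain organoids offer a related surprise. A light-driven enzyme making the messenger cAMP is expected to redirect cell fate only when placed in cilia. Under prolonged stimulation it works from the cytosol too, possibly because the messenger spills between compartments. In each case, ample supply accompanies the loss of an expected distinction.

**Worked case**

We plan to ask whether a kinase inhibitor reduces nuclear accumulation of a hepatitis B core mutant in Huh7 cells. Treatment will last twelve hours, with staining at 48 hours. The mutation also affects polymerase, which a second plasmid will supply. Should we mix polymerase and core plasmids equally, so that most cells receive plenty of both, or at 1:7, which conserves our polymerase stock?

The options differ in how heavily they load cells with an accessory protein, and heavy loading can leave a treatment little room to act. Polymerase in excess tends to hold core in the cytoplasm, for reasons not yet established. At 1:1, untreated cells could thus resemble treated ones, much as unstimulated P2Y1 looks stimulated and the organoid control behaves as a treatment. An effective inhibitor might be judged inactive. Here, however, only the accessory plasmid should be turned down, since changing core abundance shifts localization by itself.

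Choose 1:7, using 250 ng polymerase and 1,750 ng core plasmid throughout. This lies below the suggested 1:5 ceiling, which rests on experience with one construct. Pilot 0, 60 and 125 ng as well, replacing the difference with empty vector, and favour lower doses if they preserve more nuclear signal. Because wild-type core can also be nuclear, particularly early or at low levels, include it with identical dose, timing and antibody, and verify comparable expression across constructs and treatments.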